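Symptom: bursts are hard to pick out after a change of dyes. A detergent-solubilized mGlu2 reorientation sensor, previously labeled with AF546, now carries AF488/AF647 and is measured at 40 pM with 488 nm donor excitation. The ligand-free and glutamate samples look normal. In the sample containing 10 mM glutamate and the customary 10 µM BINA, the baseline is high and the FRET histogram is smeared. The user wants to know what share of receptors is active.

Likely cause: BINA raises the fluorescent background at 488 nm, even at a dose that works with green excitation. Here it outnumbers the receptor 250,000-fold, so faint emission is enough. Extra donor-channel counts also lower apparent FRET and raise stoichiometry.

Remedy: Remake the sample with 1 µM BINA, adding the usual volume of a tenfold diluted stock. Leave glutamate at 10 mM. Expect distinguishable bursts and full reorientation. Reprocessing the old file will not retrieve events that sank into the noise.

Confirmation: This diagnosis rests on a qualitative observation from a single setup, so run buffer with no BINA and with each dose at your normal laser power. If the search allows 0.16 ms between photons, the baseline must sit well under 6 kHz. Then correct each channel as raw counts minus that condition's background rate times burst duration.

If you doubt that 1 µM saturates, compare active fractions at both doses with the AF546 reorientation sensor. A closure sensor cannot settle this, because glutamate alone already closes most domains.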